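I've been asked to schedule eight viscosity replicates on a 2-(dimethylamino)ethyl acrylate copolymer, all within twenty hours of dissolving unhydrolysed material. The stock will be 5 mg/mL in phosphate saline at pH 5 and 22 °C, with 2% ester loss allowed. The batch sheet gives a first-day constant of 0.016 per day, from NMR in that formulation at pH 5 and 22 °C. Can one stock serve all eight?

I'm about to forecast stability from a single number, and such forecasts go astray when they import another material's behaviour. With this polymer, that happens when a pH 7.4 rate is scaled as though for a simple ester. The expected 250-fold slowdown at pH 5 is really about 6.5-fold early and 22-fold later, and a long-term average hides the fast start as well.

For either error to reach me, I would have to be converting between pH values or time windows. I'm doing neither. The constant belongs to this batch in my storage conditions, and my twenty hours fall inside the period it covers.

The ordinary first-order calculation therefore applies. Twenty hours is 0.83 day, so the loss is 1 − exp(−0.016 × 0.83), about 1.3%. That is within the allowance. I'll make one stock and book all eight replicates as requested.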